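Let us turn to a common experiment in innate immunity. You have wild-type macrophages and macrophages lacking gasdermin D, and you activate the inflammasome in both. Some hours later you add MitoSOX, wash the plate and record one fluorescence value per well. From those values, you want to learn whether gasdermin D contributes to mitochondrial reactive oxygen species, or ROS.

Each value is roughly the number of cells remaining times their brightness. Wild-type cells burst while knockouts persist, so losing half can conceal a doubling of ROS. Therefore, run both genotypes with and without 5 mM glycine, present from an hour before stimulation through reading. Why glycine? It prevents rupture yet leaves gasdermin pores working, so the activity you care about continues. Confirm that it lowers wild-type release of lactate dehydrogenase, our lysis marker, to the knockout level. If wild type now pulls ahead, that supports a contribution which lysis had concealed.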